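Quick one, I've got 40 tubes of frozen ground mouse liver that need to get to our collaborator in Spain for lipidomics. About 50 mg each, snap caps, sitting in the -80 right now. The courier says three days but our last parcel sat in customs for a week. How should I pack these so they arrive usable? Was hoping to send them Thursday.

Send them Monday instead, on enough dry ice for ten days, because a Thursday parcel risks sitting over the weekend.

- Use about 20 to 25 kg of dry ice in a thick-walled, vented shipper, labelled UN1845, ideally with a courier that replenishes it in customs.
- Snap caps can pop, so pack the tubes in a taped cryobox with the lid holding them shut, bagged with absorbent and buried mid-ice. Keep everything frozen while packing.
- Have your collaborator confirm Spain's animal by-product import paperwork before dispatch, and ask a broker to pre-clear it, since paperwork is the usual holdup.
- Include a temperature logger rated for dry ice.

If you can split the powder without thawing it, keep half at home as insurance.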